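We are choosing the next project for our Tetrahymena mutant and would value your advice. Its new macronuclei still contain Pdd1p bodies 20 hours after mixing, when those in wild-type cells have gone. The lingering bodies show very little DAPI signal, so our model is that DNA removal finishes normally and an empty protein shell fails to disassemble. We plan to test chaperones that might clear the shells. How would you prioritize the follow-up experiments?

First establish whether the shells are empty. Even normal Pdd1p bodies are DAPI-dim, yet they label intensely with an anti-DNA antibody and are probably rich in DNA. Your observation therefore cannot justify a chaperone search. A second dye would not settle things, since the unexplained bias might affect it too.

Fix both strains at 12–14 hours, plus the mutant at 20 hours. Co-stain for Pdd1p and double-stranded DNA, using antibodies from different hosts and a DNA antibody without sequence preference. Titrate permeabilization and antibody, and include DNase, RNase and antibody-omission controls. Draw regions from Pdd1p alone, then divide mean body signal by mean nucleoplasmic signal, subtracting background from both.

On parallel slides, perform fluorescence in situ hybridization (FISH) for a repeated eliminated element before immunostaining Pdd1p.

If the late bodies retain both signals, investigate stalled DNA elimination first. You will need a separate excision assay, because FISH shows only that the sequence is present. If both signals are absent while earlier bodies stain well, disassembly becomes a reasonable lead. Treat either outcome as qualitative, since accessibility affects labeling.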